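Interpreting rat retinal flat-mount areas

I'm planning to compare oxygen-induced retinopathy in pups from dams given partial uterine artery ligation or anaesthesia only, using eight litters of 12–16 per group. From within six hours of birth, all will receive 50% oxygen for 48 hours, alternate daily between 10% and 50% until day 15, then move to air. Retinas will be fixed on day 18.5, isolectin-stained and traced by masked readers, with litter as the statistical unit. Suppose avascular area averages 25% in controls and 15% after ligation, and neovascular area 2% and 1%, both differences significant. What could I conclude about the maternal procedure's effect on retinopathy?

I notice first that the opening hyperoxia lasts 48 hours, against the usual 24. That might shift absolute severity, but both groups receive it, and controls with 25% avascular and 2% neovascular area clearly have disease with room to move either way. It only limits numerical comparison with other protocols.

What else does each step do? Anaesthesia briefly depresses maternal breathing, and oxygen cycling stresses nursing dams, but both are shared. Fixation shrinks tissue, while slides and coverslips flatten it, which largely cancels in percentage areas. Removing vitreous can tear off tufts, and isolectin also labels microglia and macrophages. Those could blur the small neovascular measurement, but masked readers can distinguish scattered cells from tufts, and neither plausibly moves the vascular boundary by ten percentage points.

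Ligation can also reduce litter size, leaving more milk per pup, and better postnatal growth lessens retinopathy. With every litter at 12–16, I'd need the groups clustered at opposite ends of that range to suspect much effect, which pup counts and weights will show. Finally, ligation brings an incision, sutures and uterine handling that controls lack. I expect sustained flow restriction to matter more, and all of these belong to the procedure being asked about.

I would conclude that the maternal procedure lessened retinopathy at day 18.5 under this regimen, reducing avascular area by 40% and neovascular area by about half relative to anaesthesia alone. Attributing that specifically to placental insufficiency would take a sham operation, and showing lasting protection would take later time points.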